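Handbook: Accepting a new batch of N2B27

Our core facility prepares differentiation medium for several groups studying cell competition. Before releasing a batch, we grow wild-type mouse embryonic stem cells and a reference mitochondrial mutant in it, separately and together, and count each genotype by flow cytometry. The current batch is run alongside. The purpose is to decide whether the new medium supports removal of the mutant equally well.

1. **Seed lightly, near 20,000 total cells/cm², in both mixed and separate wells.** This matters most. Heavy seeding looks like a tougher contest, but it shelters mutants, probably by exhausting L-proline, and could make good medium fail.
2. **Verify the density with twofold steps either way.** Findings vary among laboratories. Adopt the density giving the strongest removal with healthy monocultures in the current batch.
3. **Confirm about 0.2 mM proline and change a fixed volume daily.** Removal requires proline to repress ATF4, the stress-response factor sustaining the mutants. Do not oversupplement, because an extra 0.5 mM also kills cells grown separately.
4. **Count on days three and four.** Competition starts around day three. Divide final by seeded numbers, then compare batches using elimination = 1 − (mutant expansion together / mutant expansion separately).
5. **If both batches score poorly, repeat with fewer cells.** The plating may be at fault.
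6. **Include wells deprived of proline for 48 hours from day one.** Rescue indicates that the measured loss has the expected cause.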